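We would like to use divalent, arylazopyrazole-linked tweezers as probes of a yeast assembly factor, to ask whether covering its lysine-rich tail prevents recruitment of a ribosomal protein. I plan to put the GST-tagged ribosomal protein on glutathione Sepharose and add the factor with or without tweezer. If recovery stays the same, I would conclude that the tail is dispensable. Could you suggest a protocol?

The standard approach treats an unchanged band as unchanged binding, but that fails when a compound sticks to the beads. Most of these tweezers do stick to glutathione Sepharose in Importin α and Taspase 1 assays, which is good reason to check your yeast system.

Leave out the bait, incubate beads and factor with solvent or tweezer at working concentration, and wash. If yellow colour remains or the tweezer changes factor retention, that pull-down says nothing about the tail.

Start your screen in solution by checking that a Cy5-labelled tail peptide gives a saturable anisotropy curve with the ribosomal protein. Then repeat with 50 nM peptide preincubated with 20 µM tweezer, keeping both constant as you titrate. Add tweezer first, since hands-on experience is that tight complexes resist displacement. Track intensity, because quenching alone is not inhibition. Fit both curves with the quadratic binding model and calculate the fold increase in apparent KD.

An isolated tail may be easier to block, so conclude that a tweezer prevents recruitment only after confirming it with full-length factor without resin.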